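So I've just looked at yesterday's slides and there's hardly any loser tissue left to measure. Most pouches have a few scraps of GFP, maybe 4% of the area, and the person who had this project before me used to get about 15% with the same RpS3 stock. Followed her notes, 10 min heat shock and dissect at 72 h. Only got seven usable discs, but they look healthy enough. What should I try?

My best bet is a weaker heat shock than hers, because at 10 minutes much of the time goes on warming the vial. Use a water bath checked at 37°C, with the water well above the food and the plug pushed down so larvae can't climb clear. An air incubator is much slower. Try 10, 15 and 20 minutes side by side, aiming for 15 to 20 discs each.

Next most likely is that your losers had longer to be eliminated. Check that her 72 h meant after heat shock rather than after egg laying, and what age she shocked at. Use a 4 to 6 hour egg collection, uncrowded vials and a steady 25°C, since age, food and temperature all affect coverage.

To tell these apart, dissect some at 24 to 48 h and the rest at 72 h. Few clones early means poor induction, while plenty early and scraps later means strong competition. Neutral clones shocked alongside are a useful check, as they'll also be sparse if induction is at fault. You can get a hint today by comparing clone numbers with her old images.

Also check whether she used only females. Minute clones tend to cover less of the pouch in males, and your seven discs could be mostly male. Sex the next batch before dissection and score the sexes separately, then stick to one.

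If induction is fine and coverage is low in females too, score at 48 h, keeping that the same for all genotypes. If even 20 minutes gives few clones, rebuild the cross from a backup stock with a proven hs-FLP.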